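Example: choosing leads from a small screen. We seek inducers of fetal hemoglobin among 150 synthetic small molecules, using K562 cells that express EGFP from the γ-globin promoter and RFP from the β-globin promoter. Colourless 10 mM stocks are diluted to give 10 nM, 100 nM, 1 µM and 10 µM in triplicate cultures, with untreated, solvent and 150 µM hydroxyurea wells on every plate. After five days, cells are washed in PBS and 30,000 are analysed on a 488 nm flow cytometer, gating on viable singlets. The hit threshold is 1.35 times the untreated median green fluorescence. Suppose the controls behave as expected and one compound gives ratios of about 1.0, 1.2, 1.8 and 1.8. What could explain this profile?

The informative detail is the plateau. The signal rises between 100 nM and 1 µM, then stays at 1.8 despite ten times more compound, as expected for a saturable biological response.

Could compound retained in the cells be supplying the green fluorescence itself? It would have to absorb at 488 nm, and a molecule that does so appreciably would look yellow or orange at 10 mM. These stocks are colourless, they are diluted at least a thousandfold, and the cells are washed before reading. Simple dye accumulation would also tend to keep rising between 1 and 10 µM. The cells would have to convert the compound into a retained fluorophore by a saturable route, which is a remote possibility. Compound fluorescence is therefore a poor explanation here.

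The profile is best explained by dose-dependent induction of the γ-globin reporter. There is no effect at 10 nM, a small rise below the threshold at 100 nM, and a maximal increase of about 80% by 1 µM. The half-maximal ratio of 1.4 falls between 100 nM and 1 µM, suggesting an EC50 of roughly 200 nM, although tenfold steps locate it only loosely. The solvent wells exclude a vehicle effect, and hydroxyurea confirms that the cells respond.

With two concentrations comfortably above 1.35, this compound is a hit. Take it forward at around 1 µM to measure endogenous γ-globin mRNA and fetal hemoglobin.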